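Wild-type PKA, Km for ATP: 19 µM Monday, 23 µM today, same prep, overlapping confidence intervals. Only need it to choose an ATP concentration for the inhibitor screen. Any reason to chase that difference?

No. A shift from 19 to 23 µM with overlapping confidence intervals is ordinary day-to-day variation. Call the Km about 20 µM and screen at 20 µM ATP.

For an ATP-competitive inhibitor, IC50 equals Ki multiplied by (1 + [ATP]/Km). At 20 µM ATP, your two estimates give 2.05 and 1.87 times Ki, a difference of about 10% that won't change the ranking. Working near Km also keeps the screen sensitive to other inhibition mechanisms.

Your time is better spent on the setup:

- Aliquot one ATP stock for the whole screen, and keep the peptide, magnesium and buffer as they were for the Km measurements.
- Choose an enzyme amount and time that keep conversion around 10% or less, at the final DMSO concentration.
- Put DMSO-only, no-enzyme and known inhibitor wells, such as H-89, on each plate.

If a pilot plate gives a Z′ above 0.5, go ahead.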